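When is one thing really several? Caffeine can toughen films of tooth bacteria, probably by inducing a sticky protein. Ultrasound that breaks up untreated films then leaves clumps. Each should grow into just one colony, exaggerating the apparent kill.

Purified gene-delivery particles also cluster, probably through their surface sugars. A light-scattering instrument sizes each cluster whole, and reports particles several times too wide. Both measurements mistake a group for an individual, so units seem scarcer or bigger.

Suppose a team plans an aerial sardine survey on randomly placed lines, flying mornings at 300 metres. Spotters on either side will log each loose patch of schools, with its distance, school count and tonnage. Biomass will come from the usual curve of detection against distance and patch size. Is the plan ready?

Here any clumping happens in the observer's mind. Tuna spotters probably divide nearby patches and merge distant ones, and sardine spotters might too. Distant sightings would be fewer and larger, just as if small ones were missed. The model would then inflate biomass by adding fish already counted.

The plan needs one more step. Before fitting anything, plot total schools and total tonnage in equal-width distance bands, since regrouping preserves both. If they fall, narrow the range or model detection, preferably of individual schools. If they stay level while sightings dwindle, treat that range as a strip, divide its tonnage by its area, and report a relative index.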